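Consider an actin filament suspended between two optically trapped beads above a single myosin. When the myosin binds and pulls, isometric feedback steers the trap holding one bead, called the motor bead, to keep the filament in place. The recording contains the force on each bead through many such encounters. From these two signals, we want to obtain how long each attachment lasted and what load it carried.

Binding lowers the beads' covariance, calculated over a window w. Under feedback, however, covariance can briefly regain its unbound level without release. Counting these spikes gives k(apparent) ≈ k(true) + k(spike), even with peak-to-peak detection.

Two properties identify false gaps. Spikes are brief, suggesting the working limit gap < 2w. Bound myosin also sustains load, so motor-bead force stays off baseline, whereas real release lets it relax.

Therefore, merge neighboring events exactly when both conditions hold. Do so before discarding short events or measuring anything, since deleting fragments cannot restore the original lifetime.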